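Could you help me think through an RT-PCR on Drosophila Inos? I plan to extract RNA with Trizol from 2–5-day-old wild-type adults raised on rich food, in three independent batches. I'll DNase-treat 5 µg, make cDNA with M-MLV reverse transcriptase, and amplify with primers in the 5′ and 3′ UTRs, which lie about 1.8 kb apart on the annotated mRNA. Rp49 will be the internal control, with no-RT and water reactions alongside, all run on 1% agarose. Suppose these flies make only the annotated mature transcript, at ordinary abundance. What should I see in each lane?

Each batch should give one Inos band at about 1.8 kb and a strong, smaller Rp49 band at the size set by its primers. The no-RT and water lanes should be empty, apart from possible primer-dimer near the dye front.

M-MLV can switch templates, creating shortened cDNAs that resemble splice variants. However, this generally needs direct repeats brought together by RNA structure, and the products would have to be common enough to compete with correct cDNA. Nothing here suggests that, and copying 1.8 kb of an ordinarily abundant message is routine. Expect a single Inos product, the same size in all three batches.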